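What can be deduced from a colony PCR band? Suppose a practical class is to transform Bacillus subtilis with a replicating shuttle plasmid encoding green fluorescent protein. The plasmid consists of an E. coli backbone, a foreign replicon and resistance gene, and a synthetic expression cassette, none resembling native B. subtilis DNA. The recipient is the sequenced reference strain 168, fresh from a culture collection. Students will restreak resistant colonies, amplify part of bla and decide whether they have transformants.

Begin with the ways in which the observations can be produced.

1. A band appears when the sample contains both primer sites, correctly oriented and spaced. The template can be plasmid or chromosome.
2. A band therefore demonstrates new DNA only if the recipient's chromosome cannot supply it.
3. Resistance shows that a marker is present, wherever it sits. If vector and chromosome share substantial sequence, homologous recombination may give resistant cells without free plasmid.
4. Selection plus PCR is thus adequate when the chromosome offers neither the primer target nor substantial shared sequence.

Hosts built by plasmid integration can fail both conditions. WB800N carries chromosomal bla, the ColE1 origin and much of tetA, so using this plasmid there would require other primers and confirmation of free plasmid.

The class uses reference strain 168, whose known sequence contains no integrated cloning vector. The plasmid contributes no native sequence either, so both conditions hold. Run the PCR with the usual plasmid, water and untransformed controls, and score resistant colonies with the expected band as transformants.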